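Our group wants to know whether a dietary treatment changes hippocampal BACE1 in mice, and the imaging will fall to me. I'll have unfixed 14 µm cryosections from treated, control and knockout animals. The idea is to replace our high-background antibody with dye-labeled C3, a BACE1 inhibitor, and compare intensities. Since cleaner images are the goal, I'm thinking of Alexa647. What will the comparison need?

Comparing diets requires specific signal, and picking the dye for background alone ignores its effect on binding. Alexa647-C3 is over a hundredfold less potent than Alexa488-C3, and practical experience suggests it would give no usable staining in these sections. Alexa488-C3 does label endogenous BACE1 in unfixed mouse brain.

I'll block with 5% BSA in PBS for 45 minutes at room temperature. At 4 °C, I'll apply 250 nM Alexa488-C3 in HEPES-buffered saline for one hour and wash overnight in that buffer with 5% BSA. Then I'll subtract knockout background and compare groups.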